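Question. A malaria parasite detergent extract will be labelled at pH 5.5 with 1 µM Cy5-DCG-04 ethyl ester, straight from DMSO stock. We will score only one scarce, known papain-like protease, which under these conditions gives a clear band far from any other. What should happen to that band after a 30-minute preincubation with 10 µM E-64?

Model answer. A reagent designed to be processed inside cells is being used outside them, where it may stay unprocessed and react less selectively. With this probe, most bands in such an extract can be nonspecific, probably because the ester lacks a carboxylate that helps position it in the active site. Converting it to the acid with base can reduce them.

Those bands mislead, however, only if they are counted as targets or cover the target. Here we score a single identified band with nothing near it, so extra bands elsewhere cannot change the answer.

Use the stock as planned, label for an hour in the dark, and load equal protein from both reactions. E-64 blocks the catalytic cysteine, so the band should fade or vanish.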